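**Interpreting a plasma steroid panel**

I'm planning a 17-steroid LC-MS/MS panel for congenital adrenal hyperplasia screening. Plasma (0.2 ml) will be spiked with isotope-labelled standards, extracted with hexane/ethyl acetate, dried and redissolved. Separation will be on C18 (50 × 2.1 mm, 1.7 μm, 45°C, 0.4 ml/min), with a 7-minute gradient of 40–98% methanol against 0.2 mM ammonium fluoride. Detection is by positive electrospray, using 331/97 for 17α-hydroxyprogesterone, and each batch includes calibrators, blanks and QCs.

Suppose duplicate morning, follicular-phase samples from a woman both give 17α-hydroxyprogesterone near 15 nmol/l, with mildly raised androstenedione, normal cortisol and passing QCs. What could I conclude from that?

I start with what her plasma contains that the calibrators may not. Matrix components can alter recovery and ionisation, but a co-eluting labelled 17α-hydroxyprogesterone standard should cancel most of that. It would not cancel signal from an isomer, and 11-deoxycorticosterone, 11-hydroxyprogesterone and 16α-hydroxyprogesterone can all give 331/97. Duplicates and passing QCs would not necessarily reveal them.

How much interference would I need? The usual morning follicular threshold for further testing is about 6 nmol/l, so isomers would have to supply about 9 nmol/l to change the decision. Deoxycorticosterone normally circulates at a few tenths of a nmol/l, and the others are also minor, with 16α-hydroxyprogesterone tending to rise when 17α-hydroxyprogesterone itself is high. Their different hydroxyl positions also generally allow separation on a 1.7 μm C18 column with a methanol gradient, even in seven minutes. I would expect isomer standards to confirm this during ordinary validation. Markedly raised deoxycorticosterone would itself suggest a rarer disorder such as 11β-hydroxylase deficiency, and would still have to co-elute. So I think interference is an unlikely explanation, particularly with androstenedione raised at a different mass.

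I also ask whether she matches the reference population. Luteal secretion raises 17α-hydroxyprogesterone, and cycle timing can be mistaken in women with irregular periods. However, 15 nmol/l is high even for the luteal phase, and a low progesterone in the same sample would settle that.

I would read this as a real elevation, about 5 ng/ml, and a positive screen suggestive of non-classic 21-hydroxylase deficiency. Mildly raised androstenedione and normal basal cortisol both fit. It is not yet diagnostic, since some carriers and women with polycystic ovary syndrome have raised values. The next step is a 250 μg ACTH stimulation test, where 17α-hydroxyprogesterone above about 30 nmol/l would support the diagnosis and the cortisol response would show adrenal reserve, followed by CYP21A2 genotyping as needed.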